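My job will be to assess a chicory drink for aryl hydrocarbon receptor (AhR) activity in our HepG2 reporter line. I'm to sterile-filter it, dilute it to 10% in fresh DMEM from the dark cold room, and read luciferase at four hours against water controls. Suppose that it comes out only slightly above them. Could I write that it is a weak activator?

I would be treating "nothing added" as "nothing received". Those differ whenever the surroundings hold a supply of their own, and then the comparison measures only a top-up. I'm reminded of frog larvae kept without food, which can nevertheless produce feces, perhaps from swallowing debris in the water. Withholding something doesn't establish its absence.

What do my controls receive, then? They get fresh DMEM, which is known to activate AhR, possibly through tryptophan products. A strong drink could add little to that, and I would wrongly write it off.

Dark storage won't save me, since the medium can still read roughly 200–300 times higher than phosphate-buffered saline (PBS). Nor will 10% fetal bovine serum, whose suppression swings from about a third to almost complete. I'll rinse the cells and dose for four hours in warm calcium- and magnesium-free PBS, running water, chicory and a known agonist in triplicate, with and without 10 µM CH-223191. That antagonist should hardly affect the water wells. Because the fluid can overturn the order of agonists, I'll repeat the comparison in pure adult human serum before using the word "weak".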